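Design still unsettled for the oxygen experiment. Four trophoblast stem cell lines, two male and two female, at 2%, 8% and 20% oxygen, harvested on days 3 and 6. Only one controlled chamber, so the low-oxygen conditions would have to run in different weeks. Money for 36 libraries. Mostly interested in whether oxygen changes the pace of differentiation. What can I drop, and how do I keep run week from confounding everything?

I'd keep all four lines and both days, and drop 20% as an experimental question only if I can't run it alongside each chamber run. Pace needs both time points, and the lines are my replicates. The full design is just 24 libraries, so the real constraint is the chamber.

My plan is to run 2% with a parallel 20% control in one week, and 8% with its own 20% control in another. Four lines, two conditions, two days and two runs make 32 libraries. The last four go on day 0, one per line, with day 0 RNA banked from both runs. Each low-oxygen condition is then compared with its own week's control. What I drop is any claim about sex, since two lines of each can't separate sex from line.

The 2% versus 8% comparison remains indirect, and assumes week affects chamber and control alike. So I'll repeat both runs in reverse order, using qPCR and a cheap phenotypic readout: HLA-G flow for EVT differentiation, or secreted hCG for syncytium. Sampling these daily will also resolve pace better than two sequencing days. If I only have time for two runs and want sequencing replicated across weeks, the alternative is to drop 8% and run 2% against 20% twice.

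Each run starts from matched frozen vials, with the same passage, seeding density and medium and matrix lots. I'll pre-equilibrate the medium, log chamber oxygen and lyse immediately on opening, since reoxygenation starts within minutes. All RNA gets extracted in balanced batches and the libraries made together.

I'll model line, run, oxygen, day and the oxygen by day interaction, using a differentiation score chosen in advance that excludes direct hypoxia targets. If low-oxygen day 6 cells resemble control day 3 cells, that suggests delay, and a later qPCR harvest around day 8 will show whether they catch up.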